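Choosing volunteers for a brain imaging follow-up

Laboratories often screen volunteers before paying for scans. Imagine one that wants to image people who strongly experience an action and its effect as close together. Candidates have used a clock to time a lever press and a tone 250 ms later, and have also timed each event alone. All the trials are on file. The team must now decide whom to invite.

The usual approach ranks candidates by their baseline-corrected mean shifts, but this also rewards reporting the wrong event. With error probability p and delay d, both means move inward by about p × d. Someone who slips on one trial in ten gains about 25 ms per event, and could be invited with no perceptual binding at all. Model each candidate's trials first, having planned the exclusions beforehand.

1. Time all reports from the press. Keep those near the other event, since trimming can miss errors and delete real, intermittent binding.

2. Use baseline mean errors b and variances v to fix A ~ Normal(bA, vA) and O ~ Normal(d + bO, vO). Their densities, fA and fO, form the null model.

3. Fit the false-report mixture, using (1 − p)fA + p·fO for presses and (1 − p)fO + p·fA for tones, with one shared p.

4. Fit causal-inference models with a free prior c, approximating likelihoods from about 100,000 simulated pairs of A and O. Compute D = O − A − μ, V = vA + vO + s² and q = cL/[cL + (1 − c)/T], where L is the Normal(0, V) density at D. Use s = 10 ms, T = 250 ms and, with this single delay, μ = 0. The integrated estimates are A + D·vA/V and O − D·vO/V. Probability matching reports these with probability q, and otherwise the raw signals. Model averaging weights integrated and raw values by q and 1 − q.

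5. Maximize each likelihood and compare AIC, counting differences below about 2.5 as ties. Simulate your own delay and trial counts to check that models and parameters can be recovered, since causal-inference variants can be hard to separate.

6. Report p, the number of candidates each model fits best, and group results with and without those favoring false reports.

Recruit among those whose data favor causal inference, provided recovery is good enough to classify individuals. A false-report fit makes a candidate's score doubtful, but does not prove that they lack binding.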